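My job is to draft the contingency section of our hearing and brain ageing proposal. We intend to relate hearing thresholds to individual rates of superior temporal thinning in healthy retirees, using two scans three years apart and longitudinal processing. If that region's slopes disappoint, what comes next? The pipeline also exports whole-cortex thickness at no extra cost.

That would mean pooling many measurements whose true trajectories only partly agree. Pooling can't tell a real local difference from a local mistake, and suppresses both. I'd be shedding some between-person variation in thinning along with the scan noise, and promising reviewers a rescue that probably wouldn't arrive.

The known outcome in healthy adults is close to a draw: mean thickness change is about as reliable as a typical region's, perhaps a little better.

So I'll propose a further scan at year six as the main fallback. Any change of outcome will depend on its ratio of slope variance to error variance. I'll take the first from cohorts with four or more scans over more than four years, and the second from rescans a week or two apart. Rankings are unstable, so we'll switch only if the advantage holds across several cohorts.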